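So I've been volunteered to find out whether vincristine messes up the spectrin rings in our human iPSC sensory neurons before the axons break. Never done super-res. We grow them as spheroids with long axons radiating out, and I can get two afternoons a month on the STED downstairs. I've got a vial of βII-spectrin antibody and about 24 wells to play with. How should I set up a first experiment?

I'd first find a dose and time at which axons are still intact but will later break, then spend your STED time there. Use two batches of 12 wells, all on laminin-coated #1.5 glass, with axons ideally at least two to three weeks old.

The first batch is your pilot:

- Give two wells each vehicle or 1, 10 or 100 nM vincristine, and photograph the same fields by phase contrast at 0, 4, 8, 24 and 48 hours. Pick a dose that fragments axons by 24 to 48 hours.
- Use four untreated wells to try the antibody at around 1:100 and 1:300. Spend your first afternoon on these with the facility staff, and don't move on until you see stripes about 190 nm apart. Try both near the spheroid and far out, since proximal rings can be weak in mouse sensory cultures, though yours may differ.

The second batch gets two wells for each of these:

- Fix vehicle and vincristine at an early time, perhaps 4 hours, and again shortly before beading starts, using eight wells in all.
- Apply latrunculin A, about 5 µM for an hour, as a ring disruption control.
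- Leave vincristine on longer to confirm that this batch does degenerate.

Fix in warm 4% PFA for 15 minutes, permeabilize in 0.1% Triton X-100 and block in 3% BSA. Stain overnight for spectrin and βIII-tubulin. For a 775 nm STED, use STAR 635P or STAR RED for spectrin and Alexa Fluor 594 for tubulin, and mount in ProLong Diamond without DAPI. Never drain the wells, as the whole halo peels off easily.

Working blind, choose about ten single, continuous axons per well in the confocal tubulin channel, at a consistent distance from the spheroid. Image with 20 nm pixels and fixed settings. Vincristine may dim tubulin, so don't select on brightness.

Score autocorrelation amplitude at 190 nm along 2 µm stretches, plus spectrin intensity and the fraction of axon length stained, to tell disordered spectrin from missing spectrin. A drop in unbroken axons is the result you're looking for, and you'd then want it in three independent differentiations.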